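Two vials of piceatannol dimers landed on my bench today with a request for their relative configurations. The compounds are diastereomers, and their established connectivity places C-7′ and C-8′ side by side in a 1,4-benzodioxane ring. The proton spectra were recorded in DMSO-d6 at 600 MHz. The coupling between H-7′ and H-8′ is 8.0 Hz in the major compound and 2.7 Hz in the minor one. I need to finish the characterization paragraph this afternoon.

A hasty answer could throw away two good couplings just because these are stilbene dimers in DMSO. That worry belongs to acyclic 8-O-4′ dimers with a hydroxyl or alkoxy group at C-7′. Their threo and erythro forms both give around 6 Hz, probably because rotation about the C-7′–C-8′ bond averages over conformers. For such a pair, I would provisionally call the one with both carbons downfield threo and seek support in acetone-d6.

In my compounds, however, that bond is part of a six-membered ring and cannot rotate freely. The ordinary relationship between coupling and dihedral angle therefore serves. In a trans benzodioxane, the two protons are roughly diaxial and couple at about 8 Hz. In the cis isomer, they are axial and equatorial and couple at about 2–3 Hz.

My values fit those expectations and are far apart. I will write up the major compound as trans and the minor one as cis, quoting the couplings and making no claim about absolute configuration. The spectra in hand are enough.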